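A sample can carry the very thing that stops its contents being detected. I've been reading about PCR on cat faeces, where inhibitors come through DNA extraction and make infected animals look free of parasites. Washing the faeces with chloroform and methanol first reduces this. The general point is that weak positives are the first to disappear.

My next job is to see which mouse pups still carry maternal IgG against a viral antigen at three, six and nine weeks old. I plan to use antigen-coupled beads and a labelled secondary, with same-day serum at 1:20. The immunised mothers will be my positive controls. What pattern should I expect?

I too have a dwindling target in unpurified material. The IgG is my parasite DNA, and complement is my inhibitor, able to lower signals two- to tenfold. I expect strong mothers and a decline in the pups, but older pups may read negative while still carrying antibody.

A solvent wash would ruin antibodies, so my treatment must be different: 56°C for 30 minutes before dilution. Diluting further can recover abundant IgG, but is a poor bet for traces. Since labs disagree about the effect, I'll compare heated and unheated portions first. If heating distinguishes weak pups better from negatives, I'll heat all the sera and read them at 1:20 against about 25 heated, age-matched negatives.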